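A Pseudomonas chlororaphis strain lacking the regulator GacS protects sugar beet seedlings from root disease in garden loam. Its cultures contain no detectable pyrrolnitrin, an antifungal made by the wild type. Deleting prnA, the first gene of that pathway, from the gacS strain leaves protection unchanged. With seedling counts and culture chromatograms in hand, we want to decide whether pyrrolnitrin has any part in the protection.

Begin with what sets the production rate. Let S be the internal supply of an intermediate, U its uptake from outside, and C the capacity of the later enzymes. Roughly,

production = min(S + U, C).

In clean medium U is zero, so a blank chromatogram means that either S or C is near zero. It does not say which, and a regulatory mutation may remove S while sparing some C. Deleting the first gene also removes only S, leaving min(U, C) in soil. Our two strains could therefore make the same useful amount, however often we repeat the comparison. Setting C to zero stops production whatever U is, and supplying U reveals whether C survives. The procedure follows from those two facts.

1. Map the intermediates that might enter the cell. PrnA makes 7-chlorotryptophan, PrnB and PrnC carry it on to aminopyrrolnitrin, and PrnD finishes the product.
2. Delete prnD in frame in the gacS background. Compare gacS, gacS prnA and gacS prnD together in the loam. This comparison carries the most weight.
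3. Grow all three with and without an intermediate, at a dose that is not inhibitory alone. Include solvent and intermediate-only controls. Measure both fungal inhibition and pyrrolnitrin by HPLC. If no suitable intermediate is at hand, start with wild-type extract diluted until inactive alone.
4. Combine the results. If only the prnD deletion weakens protection, and feeding rescues only the other two strains, external precursor is probably being used. If both deletions weaken it, internal synthesis is likely. If neither does, pyrrolnitrin is probably dispensable in this loam.
5. Complement prnD, compare root colonization, and assay the loam for intermediate and product.

The evidence for this kind of bypass is narrow and concerns another antibiotic, DAPG, where phlD is the early gene and phlA the informative one. U may well be zero for pyrrolnitrin. Until that is tested, we can call only prnA dispensable.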